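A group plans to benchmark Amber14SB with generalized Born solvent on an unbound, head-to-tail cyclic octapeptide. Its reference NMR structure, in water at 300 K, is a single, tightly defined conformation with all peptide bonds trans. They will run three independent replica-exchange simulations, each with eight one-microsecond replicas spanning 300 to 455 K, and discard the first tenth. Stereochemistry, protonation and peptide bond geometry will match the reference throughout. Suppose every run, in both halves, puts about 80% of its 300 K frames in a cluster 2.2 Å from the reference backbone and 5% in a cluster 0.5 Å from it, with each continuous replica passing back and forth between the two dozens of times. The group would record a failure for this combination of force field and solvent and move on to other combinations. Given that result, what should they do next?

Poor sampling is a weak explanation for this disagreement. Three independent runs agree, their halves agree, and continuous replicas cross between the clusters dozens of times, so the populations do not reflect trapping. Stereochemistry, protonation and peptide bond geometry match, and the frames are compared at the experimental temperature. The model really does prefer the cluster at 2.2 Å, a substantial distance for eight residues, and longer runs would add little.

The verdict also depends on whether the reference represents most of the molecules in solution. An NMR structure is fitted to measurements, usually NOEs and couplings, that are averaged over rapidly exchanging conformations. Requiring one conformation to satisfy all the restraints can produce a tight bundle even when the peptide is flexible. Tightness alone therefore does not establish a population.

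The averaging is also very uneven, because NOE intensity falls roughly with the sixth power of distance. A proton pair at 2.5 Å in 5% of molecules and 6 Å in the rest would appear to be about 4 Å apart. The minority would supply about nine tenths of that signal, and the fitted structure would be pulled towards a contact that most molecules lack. That accounts for one weak contact, but could it account for this whole reference? A conformation holding 80% of the molecules would have close proton pairs of its own, giving signals sixteen times stronger than equally close pairs in the 5% state. It would also dominate the couplings, which have no such bias towards short distances. A fit to that mixture should lean towards the major shape or struggle with conflicting restraints. It is very unlikely to yield a single, tightly defined backbone 2.2 Å from the major shape and only 0.5 Å from the rare one. The reference also describes the peptide in water at 300 K, so there is no difference in conditions to explain the gap.

I therefore have no grounds to distrust either the target or the sampling. The model reaches the experimental conformation repeatedly and places it about 1.7 kcal/mol above a different one. These runs cannot say whether Amber14SB or the solvent model is more to blame, but the group is judging them together. They should record the failure for this peptide and move on to the other combinations.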